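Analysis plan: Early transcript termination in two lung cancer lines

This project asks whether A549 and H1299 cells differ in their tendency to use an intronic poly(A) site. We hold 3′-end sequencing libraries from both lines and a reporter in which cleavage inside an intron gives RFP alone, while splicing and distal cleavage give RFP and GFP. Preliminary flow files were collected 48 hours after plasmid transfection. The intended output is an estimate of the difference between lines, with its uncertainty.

An estimate taken straight from the preliminary files could wrongly declare the lines equivalent. Transiently delivered reporters can compress differences between lines while still tracking site strength and inhibition. The primary analysis will therefore use cells carrying the reporter as piggyBac insertions.

**Eligible samples.** The cassette will combine a weak intronic site with a strong distal site so that GFP is detectable. It will be doxycycline-inducible and bounded by piggyBac repeats, with rtTA and a resistance marker provided. A reference cassette will omit the intronic site. Co-transfection with transposase will generate three independent polyclonal pools for every combination of line and cassette. Selection will last roughly two weeks, and measurement will wait until a parallel culture, given neither transposase nor selection, is dark after induction.

**Acquisition.** Both lines will receive doxycycline on the same day. Cytometry will follow near 48 hours, provided a 24–72 hour time course shows a plateau in the ratio.

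**Endpoint.** With M defined as median log2(RFP/GFP) in RFP-positive events, each pool's score is S = M(pool) − mean M(reference pools of that line). This removes line-specific translation effects. We will report mean S(H1299) − mean S(A549) with a 95% confidence interval, using n = 3 pools per line. A positive difference means that H1299 favours the intronic site more.

**Validation.** We will compare its sign with endogenous proximal-to-distal ratios, examining intronic and 3′UTR sites separately. If we add a 0.1–10 µM JTE-607 series, the line with more processing activity is predicted to decline faster.

**Limits.** The benefit of integration has been examined only narrowly, and its mechanism is unknown. We will neither rescale the transient values nor substitute low-dose transfections, and we will report any disagreement with the endogenous data.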